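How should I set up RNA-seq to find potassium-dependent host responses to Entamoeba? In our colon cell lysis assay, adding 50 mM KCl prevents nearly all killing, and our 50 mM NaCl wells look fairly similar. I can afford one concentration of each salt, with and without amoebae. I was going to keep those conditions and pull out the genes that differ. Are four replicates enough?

Settle the concentration before the replicate count. Your NaCl is already protecting, so you would be sequencing two almost fully rescued cultures. Potassium might work at a much lower dose than sodium, but you can't see that at 50 mM, and extra libraries won't fix it.

Go back to the cheap lysis assay. Halve KCl, NaCl and choline chloride stepwise from 50 down to about 1.5 mM, alongside potassium sulfate matched for potassium. Read at around an hour, subtract salt-only release, and scale to killing without added salt. Fit a sigmoid with a free lower plateau to get each half-inhibitory concentration (IC50).

Go ahead if the control IC50s are convincingly higher than KCl's and both potassium salts have similar potency. For similarly shaped curves, sequence near √(IC50 of KCl × IC50 of the most potent control), where separation is greatest. That could be well under half your current dose, though there are too few data across cell types to borrow a number.

Keep your amoeba-free samples, since salt can alter transcription. Salt also reaches the parasite, so verify host involvement by silencing host channels.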